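EdU is supposed simply to mark newly copied DNA. In yeast without the chromatin assembly factor CAF-1, however, a dose that suits normal cells can obstruct copying itself. The reason is unknown, and the result exaggerates the mutant's defect.

Light pulses used to monitor photosynthesis can also become a burden. Given more than hourly to chilled, brightly lit plants, they can apparently cause a decline resembling cold damage, perhaps because repair cannot keep up. Both cases warn that a standard probe may be too much for an already weakened subject.

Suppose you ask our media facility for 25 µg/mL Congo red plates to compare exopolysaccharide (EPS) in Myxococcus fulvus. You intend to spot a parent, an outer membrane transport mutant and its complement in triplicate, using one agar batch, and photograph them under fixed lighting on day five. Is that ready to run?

Your mutant may be another weakened subject, exposed continuously to a dose chosen for healthy cells. Its envelope defect corresponds to the missing factor or the cold, and the dye to the label or pulses. In Myxococcus xanthus, routine Congo red concentrations can inhibit an envelope mutant whose EPS appears normal by other stains. Poor growth then reads as low EPS, and complementation rescues the spot by restoring resistance. In your species this is a suspicion that needs testing.

You cannot space out exposure as you could light pulses, so order matched dye-free plates. Count triplicate tenfold dilutions on both media; sensitivity should appear as lower plating efficiency in the mutant than in the parent. Also order separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, treating these as starting doses. Include an EPS-negative control, and require comparable growth with weaker staining on both before reporting reduced EPS.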